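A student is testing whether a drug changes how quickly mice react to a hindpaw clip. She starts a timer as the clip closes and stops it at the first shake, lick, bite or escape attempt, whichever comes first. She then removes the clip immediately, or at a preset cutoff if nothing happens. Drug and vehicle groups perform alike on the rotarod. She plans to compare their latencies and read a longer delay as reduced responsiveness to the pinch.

**1. Under what conditions can a clip test make increased pain look like relief?**

This can happen when the clip stays on and the score is the amount of licking alone. A strongly affected mouse may spend much of the trial shaking its paw, which is thought to leave less time for licking. Those trials need shaking timed as well, with licking followed after removal.

**2. Could that distort this student's measurement?**

It could not, because any of the responses stops her timer. A mouse that shakes instead of licking is registered at its first shake, and the trial ends there. There is no extended scoring period in which one behavior could use up time available for another.

**3. How should she proceed?**

She should compare latencies as intended. If some mice reach the cutoff, she can treat their times as censored and use a log-rank test. With motor performance intact, longer latencies support reduced initial responsiveness to pinch. Her conclusion should stay with that initial reaction, since she has not measured sustained pain.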